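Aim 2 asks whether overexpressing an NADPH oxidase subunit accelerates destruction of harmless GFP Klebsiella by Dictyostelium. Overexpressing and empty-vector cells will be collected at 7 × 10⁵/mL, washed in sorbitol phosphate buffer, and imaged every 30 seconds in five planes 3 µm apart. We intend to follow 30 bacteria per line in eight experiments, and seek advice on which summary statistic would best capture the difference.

Many reviewers would fear that bacteria drifting out of focus will be scored as destroyed, but the five planes deal with that.

My concern is that the benchmark is already almost as quick as this assay can show. Differences shrink as measurements approach a limit, and no statistic can restore a separation that the data scarcely contain.

Control cells at the proposed density should need only 3–5 minutes. Both survival curves would plunge in the opening frames, and a real contribution from the oxidase could be reported as no effect.

The analysis should therefore start with a slower control. Culture to 2–5 × 10⁶/mL is known to extend the half-life to around 17 minutes without evident damage to uptake. Using empty-vector cells only, find the lowest density giving a 15–20 minute median and normal feeding, then harvest both lines there. For each experiment, construct Kaplan–Meier curves from engulfment, censoring bacteria still fluorescent at the end of tracking, and take their areas over 0–75 minutes. Report 100 × control area / test area, where values above 100 mean faster destruction, with the eight experiments as replicates.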